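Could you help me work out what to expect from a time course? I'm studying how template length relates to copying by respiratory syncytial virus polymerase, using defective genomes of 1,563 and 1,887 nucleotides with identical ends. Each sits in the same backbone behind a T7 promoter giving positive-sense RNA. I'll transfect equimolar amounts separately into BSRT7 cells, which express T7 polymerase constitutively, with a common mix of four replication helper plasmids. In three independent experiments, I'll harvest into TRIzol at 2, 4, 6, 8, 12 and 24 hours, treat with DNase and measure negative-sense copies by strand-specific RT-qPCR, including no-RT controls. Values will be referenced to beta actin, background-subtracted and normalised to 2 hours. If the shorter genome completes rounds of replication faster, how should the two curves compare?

The shorter genome's curve should rise more steeply and pull ahead. Expect both to stay low for the first few hours while the helper proteins accumulate and the templates become encapsidated, with the clearest separation probably at 12 and 24 hours. The gap may stop widening if polymerase or nucleoprotein becomes limiting.

The separation grows because each new copy can become a template, so a small advantage per round compounds. The longer genome has about 21% more sequence to copy. As a rough illustration, if copying time alone set the doubling rate, the shorter would complete six doublings while the longer completed five, giving a twofold lead. Time spent on shared steps such as initiation would make the lead smaller.

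Continuing T7 transcription will add template throughout, but to mimic this pattern it would have to favour the shorter construct increasingly over time. Both have the same promoter, backbone, molar dose and host cells, so their supply should follow much the same course, and a constant difference in yield would largely divide out on normalisation. T7 also makes the positive strand, whereas you are measuring the negative strand made by the viral polymerase. It therefore feeds both curves without explaining a widening gap.

Plot the values on a log scale and compare slopes during the rising phase across your three experiments. Faster replication will appear as a steeper slope for the 1,563-nucleotide genome.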